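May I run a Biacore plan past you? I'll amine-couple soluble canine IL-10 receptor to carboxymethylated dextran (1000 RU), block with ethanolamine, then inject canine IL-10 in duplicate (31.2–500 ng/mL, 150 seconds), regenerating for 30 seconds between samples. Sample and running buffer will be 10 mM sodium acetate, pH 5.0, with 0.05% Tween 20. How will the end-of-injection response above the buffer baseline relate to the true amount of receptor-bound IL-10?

Subtracting the buffer baseline removes only what is present both before and during injection. Any IL-10 retained by the chip itself arrives with the sample, so it does not cancel, and no reference surface is described.

That matters because 10 mM acetate at pH 5.0 is the kind of buffer used to concentrate proteins electrostatically into carboxymethylated dextran before coupling. IL-10 should be positively charged at this pH, the dextran remains negative, and there is almost no salt to screen the attraction. Ethanolamine caps activated esters but leaves many carboxylates, while Tween suppresses only hydrophobic sticking. Specific binding at these concentrations, about 1–14 nM dimer, might give roughly tens to hundreds of RU. Electrostatic uptake could match or exceed that, and would also be reproducible, concentration-dependent and removable by regeneration.

Acid can also loosen the IL-10 dimer and weaken receptor binding, potentially making the specific share smaller still.

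The response will therefore overestimate receptor-bound IL-10, probably substantially, and could give a convincing concentration series even with inactive receptor. The exact excess cannot be determined from these traces. Keep acetate for immobilisation, but run and dilute samples in HEPES or phosphate buffer at pH 7.4 with 150 mM NaCl and Tween. Subtract both buffer injections and a reference cell that has been activated and blocked, ideally carrying a similar amount of irrelevant protein. Loss of signal after preincubating IL-10 with excess soluble receptor would then confirm specificity.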